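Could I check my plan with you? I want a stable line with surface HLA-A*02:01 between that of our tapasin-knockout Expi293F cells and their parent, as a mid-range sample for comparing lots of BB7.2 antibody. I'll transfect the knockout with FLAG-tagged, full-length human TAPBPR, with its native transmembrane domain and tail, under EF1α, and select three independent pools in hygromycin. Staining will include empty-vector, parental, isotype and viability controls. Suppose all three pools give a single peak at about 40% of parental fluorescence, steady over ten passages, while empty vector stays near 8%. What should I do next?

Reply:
For comparing antibody lots, you need cells that reproducibly display an intermediate amount of the same epitope, so the useful question is whether TAPBPR rescue changes anything BB7.2 would notice apart from abundance.

The peptides are the first candidate, since HLA-A2 loaded without tapasin will probably carry a different repertoire from that in the parent. BB7.2 recognises a conformational site on the alpha-2 domain and binds A2 carrying a very wide range of peptides. Any modest effect of the repertoire would also be the same for every lot of this monoclonal. It would matter if you wanted to infer normal peptide loading from fluorescence, but your comparison makes no such claim.

Overexpressed TAPBPR with its native transmembrane domain and tail can also reach the plasma membrane, where it can associate with A2 and promote peptide exchange. That could contribute to where the signal settles. However, you are not adding peptide, and each lot will meet the same cell suspension, so there is little reason for it to make a good lot look poor or a weak one look acceptable.

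A more direct threat would be an average of 40% that concealed bright and negative cells, or one that slid as the transgene was silenced. Single peaks holding for ten passages answer both concerns. Agreement among three independent pools, with empty vector remaining at 8%, also makes hygromycin selection or an accidental subpopulation an unconvincing explanation. Cloning would therefore cost weeks without offering much improvement. As for spacing, your sample would sit fivefold above the empty-vector cells and two and a half times below the parent, which is ample for distinguishing median fluorescence.

On those results I would be confident that you have the reagent you wanted. Choose the pool with the tightest peak and good growth, expand it, and freeze master and working banks. Then start comparing BB7.2 lots side by side on it, using the controls you have already listed.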